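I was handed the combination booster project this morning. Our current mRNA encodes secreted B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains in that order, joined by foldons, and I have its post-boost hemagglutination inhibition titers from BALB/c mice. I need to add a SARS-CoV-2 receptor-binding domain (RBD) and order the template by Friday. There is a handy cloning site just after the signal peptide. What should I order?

That site is tempting, but using it would put the RBD ahead of B HA, which is where an addition can cost me B titer. Could I cushion it with another foldon and a longer linker? No, the loss can happen even with both. Perhaps B HA needs a free N-terminus, though that is only a hypothesis.

I'll order signal peptide, B, H3, H1, RBD. The RBD should tolerate being last. My new junction gets a foldon between glycine-rich linkers, with 37 residues on the downstream side. That makes three foldons, which is acceptable.

The evidence covers just one B strain in mice, so I need my own check. Once I see full-length protein in the supernatant, I'll immunize with the old and new constructs side by side. I'll measure RBD-binding IgG and inhibition titers for all three strains, since H3 can drop even when its neighbors haven't changed.

For each strain I'll report 2^d with a confidence interval, taking d as new minus old mean log2 titer. My fallback is a separate, co-formulated RBD mRNA.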